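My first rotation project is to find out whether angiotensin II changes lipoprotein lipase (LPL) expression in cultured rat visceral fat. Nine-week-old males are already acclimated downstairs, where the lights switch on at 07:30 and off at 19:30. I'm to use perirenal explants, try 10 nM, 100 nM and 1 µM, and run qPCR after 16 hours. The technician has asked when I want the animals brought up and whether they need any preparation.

My instinct is to answer, "Leave them fed and bring them at ten." Feeding is right, because fasting can wipe out the suppression, but it isn't sufficient. Rats eat all night, yet their fat is unresponsive at lights-on. It responds six and twelve hours later, apparently because more phospholipase C β4 is there to pass the signal along. Ten o'clock is an unknown, and near enough to dawn that I could get three flat doses for the wrong reason.

So I'll ask for euthanasia starting at 13:30, with pellets and water traveling with the animals. I'll note the times, keep preincubation uniform and spread each rat's fat across vehicle and all doses. Each dose gets a fold change of 2^(−ΔΔCt), normalized to the reference gene and that rat's vehicle.

Since the timing isn't firmly established, I'll first compare ΔΔCt at 07:30 and 13:30. I'll also freeze fresh fat, so that if even 1 µM does nothing, I can measure the phospholipase before calling the hormone inactive.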